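What do we throw away when we simplify an experiment? The protein Bcl-xL is easier to purify without its membrane anchor and still folds, yet it can stop inhibiting a calcium channel, possibly because the anchor positioned it. Likewise, antibodies prompt white cells to swallow live malaria parasites at doses too low to work on beads bearing the parasite's coat protein, perhaps because the real coat is denser. In both cases the named partners are present, but they underperform away from their natural setting. That brings me to your project.

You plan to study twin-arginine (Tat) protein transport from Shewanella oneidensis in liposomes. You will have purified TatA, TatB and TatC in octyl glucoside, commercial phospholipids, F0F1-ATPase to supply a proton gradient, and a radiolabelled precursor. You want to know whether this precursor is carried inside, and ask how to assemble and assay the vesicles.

Your list replaces a whole membrane with its best-known parts. Any neighbour that helps those parts meet their substrate will be gone, as the anchor and the native coat were, and you could reject a real substrate. In E. coli this recipe gives essentially no transport, because it lacks MPIase, a glycolipid that appears to recruit precursors. Even extracts of active membranes need it added back. For your organism that is only a suspicion, so test it.

Remove the detergent with Bio-Beads and divide the proteoliposomes. Mix half, 4:1 by phospholipid, with liposomes carrying 25% each of purified E. coli MPIase and dioleoylglycerol, giving about 5% of each. Give the other half dioleoylglycerol-only liposomes. Freeze, thaw and sonicate three times, then extrude. After incubation with precursor and ATP, digest with proteinase K and compare the protected protein, including the precursor-sized band, since the signal peptide may stay attached.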